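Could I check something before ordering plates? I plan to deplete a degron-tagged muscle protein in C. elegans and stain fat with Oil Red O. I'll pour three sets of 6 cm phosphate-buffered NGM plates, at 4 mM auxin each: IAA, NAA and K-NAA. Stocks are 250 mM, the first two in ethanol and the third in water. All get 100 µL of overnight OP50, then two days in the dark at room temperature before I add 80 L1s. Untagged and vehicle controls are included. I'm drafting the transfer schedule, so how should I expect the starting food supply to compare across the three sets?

Equal volumes of OP50 give you equal inocula, but most of the food will come from two days of growth on the plate, so the question is what affects that growth. Your stocks put 1.6% ethanol into the IAA and NAA sets. E. coli generally tolerates that, and the vehicle plates will reveal any modest effect. Light breakdown of IAA should also matter little, since you are keeping the plates dark.

Acidity is harder to dismiss. Standard NGM has about 25 mM phosphate, but at pH 6 only a few millimolar is in the form that accepts protons. Adding 4 mM free acid can therefore lower the pH, whereas the potassium salt will not. Both acids enter bacteria in their uncharged form, and IAA, being the weaker acid, has more of that form available. Millimolar IAA is also a stress that can slow E. coli growth. NAA is more lipophilic, which makes its position less predictable, and I would not assume it matches K-NAA exactly.

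This matters because underfed worms can develop more slowly and stain weakly with Oil Red O, just as they might after losing your muscle protein. Untagged worms on each auxin will expose a general dietary effect, but they cannot stop a plate running short. Eighty L1s eat very little, so any shortage would probably emerge around L4 or adulthood, close to when you stain.

I would expect the thinnest lawns on IAA, roughly normal lawns on K-NAA, and NAA in between, probably nearer K-NAA. I am fairly confident about IAA falling below K-NAA, though less sure of the size of the gap or where NAA lands. Order the plates and draft one transfer schedule around the IAA set, moving all groups together so that handling stays matched. Compare the lawns before adding L1s, and if any are visibly thin, give every set the same generous dose of concentrated OP50 so that feeding no longer depends on growth over auxin.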